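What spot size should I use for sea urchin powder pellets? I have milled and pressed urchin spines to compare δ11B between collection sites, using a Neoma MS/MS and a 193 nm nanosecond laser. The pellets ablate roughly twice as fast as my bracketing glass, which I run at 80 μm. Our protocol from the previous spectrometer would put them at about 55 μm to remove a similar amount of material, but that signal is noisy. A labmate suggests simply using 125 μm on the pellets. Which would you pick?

I would pick 80 μm, the same as your glass. Keep the two within 10 μm, and use the same fluence, repetition rate and mode.

Your old protocol balances ablated mass, which was useful on earlier spectrometers. On yours, equal diameters work best even for pellets that ablate that quickly, so 55 μm mainly throws away precision. Going to 125 μm is riskier, because a carbonate beam wider than the standard's tends to give δ11B that is too high. If you were expecting low values from plasma loading, note that the sign is reversed.

Test your lowest-boron pellet at 80 μm, 4.5 J/cm² and 12 Hz. Around 40 mV of 11B on 10^11 Ω amplifiers normally brings precision below 1‰. If you fall short, widen the glass and pellet beams together. Either way, check that pressed reference carbonates with similar B/Ca return their accepted values within combined uncertainty.

This behaviour is not yet well established across laboratories. You can test it with triplicates on one well-mixed pellet at 55, 80 and 125 μm, leaving the glass unchanged and comparing each mean with the 80 μm result.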